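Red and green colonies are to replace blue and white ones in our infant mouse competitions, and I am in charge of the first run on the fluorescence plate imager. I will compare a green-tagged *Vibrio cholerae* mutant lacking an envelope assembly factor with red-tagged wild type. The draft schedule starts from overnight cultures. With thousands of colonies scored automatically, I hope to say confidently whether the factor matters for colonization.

A quick run could give me a very precise index near 1 and the wrong verdict on the gene. An envelope mutant of *V. cholerae* can keep up in infant mice when it starts in stationary phase, yet end up some 50 times scarcer than wild type when it starts in exponential phase. That difference develops before anything reaches the imager, so scoring more colonies cannot uncover it.

What I need is a second inoculum. Alongside the overnight pair, diluted 1:1,000, I'll grow each tagged strain in LB at 37°C to OD600 0.2 to 0.3 and dilute it 1:100. I'll mix each pair 1:1, image input plates for both mixtures, and give separate groups 50 μl per mouse. At 24 hours I'll plate the small intestines and divide each green-to-red ratio by its input value.

I'll report two geometric means and a Mann-Whitney U comparison, reading a clearly lower exponential value as a defect that overnight dosing hides. The schedule gets a morning subculture and another group of pups before I book the imager.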